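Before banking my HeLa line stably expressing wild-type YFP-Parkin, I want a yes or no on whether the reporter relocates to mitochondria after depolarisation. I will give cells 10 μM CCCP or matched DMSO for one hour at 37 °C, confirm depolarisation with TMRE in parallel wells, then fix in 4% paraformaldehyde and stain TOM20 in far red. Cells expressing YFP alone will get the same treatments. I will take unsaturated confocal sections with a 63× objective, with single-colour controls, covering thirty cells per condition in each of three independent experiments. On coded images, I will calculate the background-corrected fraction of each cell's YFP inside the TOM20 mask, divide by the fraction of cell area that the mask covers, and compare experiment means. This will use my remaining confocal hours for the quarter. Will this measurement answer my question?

An hour of 10 μM CCCP should be ample for wild-type Parkin to gather on mitochondria in HeLa cells. PINK1 accumulates once the membrane potential collapses, and recruitment is usually conspicuous by then. TMRE will tell me whether the drug worked, so a bad stock won't be mistaken for a bad line.

Could the reporter arrive and still escape my measurement? Parkin promotes the destruction of outer membrane proteins, including TOM20, and eventually sends mitochondria to lysosomes. After a long treatment, I could lose the very mask I need. Extensive loss generally takes several hours, however, so at one hour TOM20 should still outline the organelles. CCCP can also acidify the cytoplasm and dim YFP, but that quenching is reversible, and I am imaging fixed cells. Paraformaldehyde should retain most of the soluble reporter, and any loss during staining would also affect the DMSO cells.

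The mitochondria will fragment and may begin to cluster, which changes the mask. Dividing by its share of the cell area largely handles that, since evenly spread YFP scores about one whatever the mask's size. Nuclear exclusion could lift the baseline somewhat, but I am comparing against the same line in DMSO, and YFP alone will reveal any shift caused by changing cell shape. Confocal sections limit the contribution from cytoplasm above and below, while the single-colour controls cover bleed-through.

That leaves whether the sample justifies my last confocal hours. Recruitment turns a diffuse signal into bright mitochondrial patches, so the effect should be large compared with variation between experiments. Thirty cells per condition will accommodate some weak responders, coding protects the analysis from my hopes, and the three experiment means are the right units to compare. I might miss a marginal response, but that would make a poor reporter line anyway.

I am confident that this will answer my question, and I will run it as planned. If enrichment rises consistently with CCCP for YFP-Parkin and stays flat for YFP alone, I will bank the line.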